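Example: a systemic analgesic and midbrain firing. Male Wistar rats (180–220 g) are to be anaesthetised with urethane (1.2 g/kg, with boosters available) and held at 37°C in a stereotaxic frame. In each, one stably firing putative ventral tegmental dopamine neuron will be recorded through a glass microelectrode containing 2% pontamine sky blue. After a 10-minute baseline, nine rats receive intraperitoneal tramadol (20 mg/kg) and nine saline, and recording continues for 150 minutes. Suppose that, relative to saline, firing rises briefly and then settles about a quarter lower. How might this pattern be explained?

The likeliest explanation is that tramadol has two opposing actions with different time courses. Mu-opioid activation, largely through its O-desmethyl metabolite, can quiet GABA neurons and briefly disinhibit dopamine cells. Inhibition of serotonin and noradrenaline reuptake, perhaps with D2 autoreceptor feedback, could then dominate and lower firing.

Changing anaesthetic depth or electrode movement can also slow a cell over 150 minutes. However, the saline rats undergo the same anaesthesia and recording, and the fall is measured relative to them, so shared drift is already accounted for. The biphasic response is therefore reasonably attributed to tramadol, while identifying the receptors behind each phase would take antagonists such as naloxone.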